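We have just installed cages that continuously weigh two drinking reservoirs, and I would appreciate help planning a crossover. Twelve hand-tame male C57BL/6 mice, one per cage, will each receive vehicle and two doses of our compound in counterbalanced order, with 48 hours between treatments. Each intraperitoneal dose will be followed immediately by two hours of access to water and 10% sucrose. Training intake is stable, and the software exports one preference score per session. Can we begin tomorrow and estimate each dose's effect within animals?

Add a run-in of daily vehicle injections first. However tame a mouse is, an unfamiliar injection can send it to the water spout while leaving its sucrose consumption about the same. Your software calculates 100 × sucrose / (sucrose + water), so roughly half a milliliter of extra water can remove around twenty points when sucrose intake is near 2 mL.

Counterbalancing spreads this disturbance across treatments but does not remove it, and it could hide a drug effect. Injections every 48 hours can also keep provoking it, even though drinking looks normal in between.

1. Export each reservoir's intake separately, and run an empty cage to measure the losses you need to subtract.
2. Collect three or four sessions without injections to establish normal ranges for water and preference.
3. Set aside about two weeks in which you inject vehicle every day, immediately before opening access. Restraint alone is no substitute.
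4. Let the water channel on injected days decide when you start. Look for three sessions running with water and preference back in their normal ranges, and extend the run-in if necessary. A flat sucrose or total-intake trace does not answer this question.
5. Use the closing vehicle sessions as the baseline and enter the crossover without a break. Include vehicle-treated mice in every period. Provided 48 hours clears your compound, keep that spacing, but I would give vehicle sessions on the intervening days.
6. Model water and sucrose separately before preference, accounting for mouse and period. Extra water under all treatments calls for more habituation and a repeat. A lower score without lower sucrose intake does not establish reduced reward.

The three-session criterion has not been validated, and it is uncertain how much daily spacing adds beyond accumulated experience, so keep watching the water channel throughout.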